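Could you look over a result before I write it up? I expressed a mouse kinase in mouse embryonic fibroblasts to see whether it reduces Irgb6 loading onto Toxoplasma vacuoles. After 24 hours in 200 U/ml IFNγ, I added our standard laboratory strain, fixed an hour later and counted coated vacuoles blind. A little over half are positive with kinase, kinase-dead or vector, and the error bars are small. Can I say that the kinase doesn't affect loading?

So far you can say only that the positive fraction is unchanged at 200 U/ml. That dose can hide inhibition, possibly through sheer excess of Irgb6, and your counts overlook thinner coats. Having many negative vacuoles is no protection, because the fraction can plateau well short of 100%.

1. Give control fibroblasts 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml for 24 hours, then measure Irgb6 abundance and loading.
2. Test your three constructs on the rising portion and at 200 U/ml, confirming similar Irgb6 levels. Above all, include the lowest reliable dose. It may be near 0.3 U/ml, but that figure has little evidence behind it, so trust your curve.
3. Choose 20–40 vacuoles per condition per experiment by phase contrast. Measure background-corrected Irgb6 intensity at one unsaturated exposure.
4. Report distributions and 1 − (active mean / control mean), with confidence intervals across experiments.
5. Check Irgb6 phosphorylation directly.

Activity-dependent loss that wanes at higher doses supports masking. If intensity is unaffected across the responsive range, write up your negative with confidence.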